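A protein that never reaches its workplace can appear to have no function there, however much of it a cell makes.

The bacterium Pseudomonas syringae produces a protein that suppresses related strains. In moist mixed cultures, even strong induction of its gene can leave those neighbours unharmed, probably because the product remains inside the producers. Drying releases it, and suppression appears as the culture regrows.

Delivery can also stall within a cell. In isolated leaf cells kept dark, a protein meant for the chloroplast's internal membranes can enter the organelle but linger in its fluid. Light allows it to finish the trip, probably by supplying a proton gradient. In neither case would measuring production reveal the fault.

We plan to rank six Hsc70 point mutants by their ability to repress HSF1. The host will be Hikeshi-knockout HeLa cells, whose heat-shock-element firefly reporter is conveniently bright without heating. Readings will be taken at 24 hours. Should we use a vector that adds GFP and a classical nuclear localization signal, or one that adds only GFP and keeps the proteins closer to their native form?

The mutants must act beyond the nuclear envelope, and these cells have lost Hsc70's import carrier. They correspond to the moist culture and the darkened leaf cells, so even a fully competent variant could score as defective. Here, however, the remedy lies in the construct, since a piece of transport machinery is missing altogether.

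There is also a hazard peculiar to this assay. Untargeted Hsc70 raises luminescence in these cells, possibly by stabilizing the luciferase beside it in the cytoplasm. The ranking might therefore measure care of the enzyme.

Choose the first vector, because its signal bypasses Hikeshi and overexpression alone does not. Titrate each mutant against identically targeted wild type, and confirm comparable nuclear fluorescence. Normalize each dose to parallel wells expressing the same luciferase constitutively, then verify the ranking by qPCR of HSPA1A and DNAJB1.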